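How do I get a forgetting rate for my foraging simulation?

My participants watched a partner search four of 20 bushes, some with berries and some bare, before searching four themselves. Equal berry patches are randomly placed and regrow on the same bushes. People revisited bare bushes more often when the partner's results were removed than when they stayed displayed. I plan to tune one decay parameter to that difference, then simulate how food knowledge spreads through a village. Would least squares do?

Sort your participants by strategy before fitting anything. Removing the display can prompt a few adults to retrace the partner's whole search, however well they know the rules. A decay parameter can match the resulting mean, but it gives you a village where everyone loses information, when some people would faithfully pass on bad locations.

For each person, take the rounds where the partner found at least one bare bush, and calculate the fraction in which all four choices matched. Call one half or more habitual copying, and check nearby thresholds. Accidental matches are rare: remembering two berry bushes and guessing two others reproduces the set once in 153 tries.

Next, compare the share of copiers across conditions. Recalculate skipped berry bushes and revisited bare ones with and without them. If the difference mostly goes, that points to the subgroup, though only descriptively, because removal affects who copies.

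Give your simulation a copying type and fit decay to the remaining people. Evidence on how common copiers are is thin, so use your own proportion. To learn whether they forgot the outcomes, test that separately from location recall.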